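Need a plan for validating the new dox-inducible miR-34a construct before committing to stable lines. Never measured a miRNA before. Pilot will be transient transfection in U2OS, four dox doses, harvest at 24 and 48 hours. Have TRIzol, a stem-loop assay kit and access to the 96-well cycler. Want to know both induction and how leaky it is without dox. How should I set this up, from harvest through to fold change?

Run 0, 10, 100 and 1,000 ng/mL dox in triplicate 12-well cultures, plus empty vector with and without top-dose dox. U2OS make their own miR-34a, so empty vector is your baseline for leak. Use tetracycline-free serum, supply the transactivator if your construct lacks it, and add dox the morning after transfection.

Lyse each well in 500 µL TRIzol and store at −80°C. Extract with glycogen, precipitate with isopropanol and wash with 75 to 80% ethanol.

Plasmid carries through TRIzol and can read as miR-34a, mimicking leak and shrinking apparent induction. Digest up to 5 µg RNA with 4 units DNase I and 40 units RNase inhibitor in 20 µL of 1× buffer for an hour at 37°C. Add EDTA to 5 mM, heat at 75°C for 10 minutes, chill, requantify and dilute to 2 ng/µL.

For a TaqMan-style kit, use 10 ng per 15 µL reverse transcription: 16°C for 30 minutes, 42°C for 30 and 85°C for 5. Each target needs its own stem-loop primer, so check you have both miR-34a-5p and a reference such as RNU48. Run triplicate 20 µL qPCRs with 1.33 µL cDNA for 40 cycles, including no-RT and water controls. Most plasmid signal needs RT, so no-RT controls can miss it. Confirm digestion by running plasmid alone with and without DNase. Allow two plates per time point, keeping each sample's two assays together.

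Subtract reference Ct from miR-34a Ct to get ΔCt, then subtract the comparator's mean ΔCt to get ΔΔCt. Fold change is 2^(−ΔΔCt). For induction, compare dox with no dox. For leak, compare uninduced construct with untreated empty vector.

Transient transfection usually exaggerates leak, so modest background shouldn't stop you. If it's high, try less plasmid, then screen several stable clones.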